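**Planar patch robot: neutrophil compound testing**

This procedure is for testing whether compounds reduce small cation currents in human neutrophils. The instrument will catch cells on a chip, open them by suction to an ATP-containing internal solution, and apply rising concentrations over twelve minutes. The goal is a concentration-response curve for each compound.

1. Replace suction rupture with amphotericin perforation wherever possible. Ruptured neutrophils develop a "swelling-activated" anion current within minutes, even under slightly hypertonic conditions, which distorts the curves.
2. Where dialysis is essential, load gluconate solutions of normal ionic strength (154 mM internally), because low ionic strength enlarges that current.
3. Prepare 100 µM NPPB too, since gluconate retains about one-sixth of chloride's permeability. NPPB works in chloride; its extension to gluconate relies on informal experience.
4. Verify that NPPB leaves the target current unchanged, then add it to every external solution for dialysed cells.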